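When can I trust a loss of function?

Replacing all the aromatic residues in the protein TDP43's floppy segments stops droplet formation and damages RNA splicing. I would have linked the two, but the tryptophans support splicing separately. Changing only the phenylalanines stops droplets and largely spares splicing.

Depleting Sec22b, to block one supply route in dendritic cells, can also erase certain endosomes, possibly through misrouting. Those help to present antigen, so the route may be overrated. Both interventions reach beyond their targets.

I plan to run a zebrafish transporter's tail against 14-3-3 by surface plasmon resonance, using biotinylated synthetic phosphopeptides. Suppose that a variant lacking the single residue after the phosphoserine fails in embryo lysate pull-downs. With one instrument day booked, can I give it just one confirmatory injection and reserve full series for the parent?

I'd be trusting one cut to have one consequence. That residue could be my tryptophan, and phosphorylation my overlooked endosomes: embryos must add the phosphate themselves. The pull-down may overstate the binding defect, and one injection would leave a measurable Kd unmeasured.

In a channel tail, this deletion hampers phosphorylation, while the phosphopeptide weakens just 3- to 23-fold and still beats a functional relative. For fish, that is only a guess. I'll run the parent first, then schedule a full variant series bracketing 3 to 25 times its Kd on the same instrument. I'll also reserve lysate for phosphate-affinity gels to measure phosphorylation separately.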